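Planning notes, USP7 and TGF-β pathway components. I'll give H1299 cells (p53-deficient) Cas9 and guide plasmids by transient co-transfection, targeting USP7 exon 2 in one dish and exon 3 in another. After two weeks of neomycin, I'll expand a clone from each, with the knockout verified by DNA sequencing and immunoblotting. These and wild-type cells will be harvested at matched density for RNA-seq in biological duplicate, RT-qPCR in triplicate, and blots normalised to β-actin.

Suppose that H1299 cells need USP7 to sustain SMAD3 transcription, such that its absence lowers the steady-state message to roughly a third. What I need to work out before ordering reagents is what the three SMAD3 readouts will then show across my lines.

RNA-seq and RT-qPCR both measure steady-state message, so they should register the same drop. Selection and expansion take weeks, ample time for pre-existing SMAD3 protein to be degraded or diluted by division, so protein should follow the message. Without p53, these cells also escape the p53-driven arrest that USP7 loss can trigger.

Could one clone per guide mislead me, given that H1299 subclones vary? To hide the effect, a clone would need to start with about three times the parental SMAD3 expression, and that would have to happen independently with both guides to erase the pattern. That is unlikely, although clonal variation may shift the exact ratios.

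Both the exon 2 and exon 3 knockouts should therefore be low in all three readouts. RNA-seq will show roughly a third of wild-type normalised counts, a log2 fold change near −1.6. RT-qPCR will give about 0.33, or 1.6 cycles later after normalisation. The blots will show a clearly weaker SMAD3 band relative to β-actin, very roughly a third of wild type.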